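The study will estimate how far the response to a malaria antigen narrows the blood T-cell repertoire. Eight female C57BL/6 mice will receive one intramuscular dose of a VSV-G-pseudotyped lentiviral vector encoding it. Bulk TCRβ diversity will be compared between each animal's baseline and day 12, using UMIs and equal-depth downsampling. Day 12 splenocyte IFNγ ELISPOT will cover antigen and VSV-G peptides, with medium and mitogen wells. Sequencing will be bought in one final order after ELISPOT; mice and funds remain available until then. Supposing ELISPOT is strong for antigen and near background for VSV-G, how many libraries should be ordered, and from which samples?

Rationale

Eight mice sampled twice would give sixteen blood libraries. That number suffices only if the change between baseline and day 12 can be assigned to the malaria antigen, so the order depends on what else could shift diversity over that interval.

The baseline bleed and twelve days of ageing should have little effect on an adult mouse's repertoire. The injection also triggers innate signalling, which can move lymphocytes out of the blood, but that redistribution should largely have settled by day 12. UMIs and equal-depth downsampling deal adequately with amplification and unequal sampling. None of these alone warrants more libraries.

The vector, however, delivers foreign protein as well as a gene. Besides VSV-G, its particles contain abundant Gag, some Pol and material from the producer cells, which are usually human, and preparations may carry serum proteins. Any of these can expand T-cell clones, and bulk TCRβ sequencing counts those expansions together with the antigen-specific ones. Each animal's baseline predates all of this exposure and cannot separate them.

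The supposed ELISPOT result might seem to close that gap. It shows that immunisation worked and that few splenocytes make IFNγ against VSV-G peptides. It says nothing about the untested proteins, and in an inbred strain a weak response to one protein may simply reflect poor presentation of its peptides. The encoded antigen may well dominate, but a material contribution from the vector remains a real risk, and it would inflate the very quantity being estimated. Because mice and funds remain available, it can still be measured.

The order should therefore be thirty-two libraries, comprising baseline and day 12 blood from the eight immunised mice and from eight matched females given the same vector without the antigen. The control preparation should be produced the same way and matched by particle dose, with sequencing held until all samples can run together. Narrowing attributable to the antigen is then the difference between the groups' paired changes. Confidence is high that sixteen libraries could not support that attribution.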